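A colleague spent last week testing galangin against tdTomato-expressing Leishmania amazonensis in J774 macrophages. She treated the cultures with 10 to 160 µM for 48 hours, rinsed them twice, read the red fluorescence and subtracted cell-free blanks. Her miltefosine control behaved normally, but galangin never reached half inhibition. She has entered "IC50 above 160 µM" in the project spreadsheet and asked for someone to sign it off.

Macrophages exposed to flavonol aglycones such as galangin can glow in the tdTomato channel at tens of micromolar, even after rinsing and blanking. That glow passes for surviving parasites, so the entry is unsupported, however well miltefosine behaved. She should repeat the treatment on chamber slides and count Giemsa-stained amastigotes in 200–500 macrophages per culture. The IC50 is the fitted dose that halves the infection index (percentage infected × mean amastigotes per infected cell) relative to vehicle. Fluorescence is acceptable only at doses where treated, uninfected macrophages show no added signal.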